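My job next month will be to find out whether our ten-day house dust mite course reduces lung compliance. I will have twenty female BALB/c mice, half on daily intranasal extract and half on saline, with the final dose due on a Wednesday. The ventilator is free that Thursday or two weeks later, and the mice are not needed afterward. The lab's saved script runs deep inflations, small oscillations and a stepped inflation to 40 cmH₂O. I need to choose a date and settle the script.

The script matters most, and it lacks the maneuver I need. One day after ten daily exposures, female BALB/c mice have close to normal compliance by oscillometry when no bronchoconstrictor is given. Our stepped inflation is a partial pressure–volume loop, starting with air in the lungs, and it can miss the small change after so short a course. A full-range loop, starting from degassed lungs, shows compliance down by roughly a third.

It is tempting to think that reaching 40 cmH₂O already covers the whole range. But both loops reach that pressure. They differ in starting volume and inflation history, and compliance depends on both.

For the date, I want Thursday. It falls one day after the last dose, where the effect is known for this schedule. Even after a five-week course, about half the deficit is gone in ten days, so I have no reason to wait.

This will be my sequence for each mouse.

1. I will establish deep anesthesia, cannulate the trachea and check the seal.
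2. I will run the saved script unchanged and keep its readings as secondary outcomes.
3. After confirming anesthetic depth, I will ventilate with pure oxygen and then occlude the airway so that absorption empties the lungs. This is terminal, which is why it follows the script.
4. I will inflate the degassed lungs in a ramp to 40 cmH₂O and deflate them to −10 cmH₂O.
5. I will compute compliance as ΔV/ΔP, applying one rule to every curve.

The percentage loss will be 100 × (1 − exposed mean / saline mean). If there is a loss, my sentence will be that exposure lowered full-range compliance. That wording matters, because the result would not demonstrate that the mice breathe worse at rest or have stiffer tissue.

I will reserve Thursday and add the degassed loop to the end of the script as the primary measurement.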